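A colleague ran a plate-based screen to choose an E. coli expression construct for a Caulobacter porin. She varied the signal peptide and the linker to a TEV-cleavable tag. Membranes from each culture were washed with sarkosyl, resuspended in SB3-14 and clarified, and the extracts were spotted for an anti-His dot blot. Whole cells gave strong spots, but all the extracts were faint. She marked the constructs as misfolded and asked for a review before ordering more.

That verdict could discard good constructs. Sarkosyl can leave a porin insoluble in a detergent that would extract it from untreated membranes, even if the sequence works in its native host. Every well shared that wash. Repeat the screen with and without it, putting total membranes directly into 1% SB3-14 or 5% Elugent, and spot equivalent amounts of every wash, extract and pellet. The effect is known from one porin, so let this control decide. Check cleavage before choosing the detergent, because SB3-14 can inactivate TEV protease.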